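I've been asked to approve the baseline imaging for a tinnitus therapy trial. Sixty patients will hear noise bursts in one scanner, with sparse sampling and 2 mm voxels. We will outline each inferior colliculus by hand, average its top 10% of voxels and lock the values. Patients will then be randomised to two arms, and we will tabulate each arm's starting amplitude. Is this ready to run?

Scanner noise is the obvious worry, but sparse sampling lets us play the bursts in silence.

What makes me pause is that two groups are measured by one recipe, on the assumption that its errors cancel. That fails when the recipe treats one kind of subject differently, and the usual interval won't show it. For example, a collicular excess in tinnitus patients over controls can vanish when hand outlines give way to a template and fixed voxels, apparently because the outline affects patients more.

For that to happen here, outlining error would have to be related to the arm. But the values are locked before the arms exist, and chance alone assigns them. Neither a patient's anatomy nor the tracer's habits can systematically favour either side. Any imbalance will be ordinary sampling variation, which is the textbook condition for expecting bias to cancel.

I'll approve the plan as written: trace, average, lock, randomise, and report each arm's mean and standard deviation.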